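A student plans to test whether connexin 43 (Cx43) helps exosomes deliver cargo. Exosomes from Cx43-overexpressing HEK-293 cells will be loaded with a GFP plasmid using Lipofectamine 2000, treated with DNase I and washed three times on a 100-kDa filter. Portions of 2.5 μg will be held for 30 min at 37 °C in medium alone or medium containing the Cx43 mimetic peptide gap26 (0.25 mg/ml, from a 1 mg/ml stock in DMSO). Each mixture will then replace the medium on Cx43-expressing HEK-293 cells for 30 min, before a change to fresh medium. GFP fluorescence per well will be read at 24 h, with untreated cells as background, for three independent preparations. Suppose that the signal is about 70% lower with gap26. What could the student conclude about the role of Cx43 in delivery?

A 70% fall suggests that gap26 blocks Cx43-dependent docking and so reduces plasmid delivery. That requires the treatment to leave uptake and expression otherwise intact.

A nonspecific effect of the peptide is possible, but its solvent is a much larger problem. Diluting a 1 mg/ml stock to 0.25 mg/ml leaves 25% DMSO, compared with the roughly 0.1 to 0.5% normally used on cells, and the control contains none. The exosomes sit in this for 30 minutes, and the cells then receive it undiluted for another 30 minutes at 37 °C. That will disturb membranes and probably kill or detach many cells. Fewer healthy cells give less GFP per well, which could explain the whole decrease in all three preparations.

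The student therefore cannot conclude anything about Cx43. The experiment should be repeated with gap26 in aqueous buffer or a much more concentrated stock, alongside matched vehicle and scrambled-peptide controls, with GFP normalized to viable cell number. Only a reduction that survives those changes would support a role in delivery.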